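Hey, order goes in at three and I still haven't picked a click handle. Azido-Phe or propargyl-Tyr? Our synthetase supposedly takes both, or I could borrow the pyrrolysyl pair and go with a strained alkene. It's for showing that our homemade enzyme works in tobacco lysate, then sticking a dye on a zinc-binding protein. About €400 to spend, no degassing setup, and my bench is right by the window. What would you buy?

Buy both: azido-Phe with a water-soluble DBCO dye for labelling, and a little propargyl-Tyr for testing the enzyme. In tobacco BY-2 lysate, azido-Phe and the E. coli tyrosine suppressor tRNA can give product without added synthetase, probably through host enzymes, so even a dead prep could look active. It does let you label without copper or degassing. Clicking propargyl-Tyr needs copper, which can displace zinc and oxidise its ligands, and borrowing the pyrrolysyl pair would say nothing about your synthetase.

I'd order about 250 mg of 4-azido-L-phenylalanine and the smallest pack of O-propargyl-L-tyrosine, both unprotected, and 1 mg of a sulfonated DBCO dye that suits your imager, such as sulfo-Cy5. If that tops €400 with shipping, buy less azido-Phe. Anything left can go on desalting spin columns. The window is manageable: aryl azides are light sensitive, so weigh it away from daylight and wrap stocks and reactions in foil.

Make 50 to 100 mM stocks, using just enough NaOH to dissolve them, and freeze aliquots. Start at 1 to 2 mM in the lysate with about 2 µM synthetase. Run an amber reporter complete, without amino acid and without synthetase, alongside wild type. Do this for both amino acids, since propargyl-Tyr is likely, but not certain, to have less background. A reproducible increase over the reaction lacking only synthetase is your evidence that the enzyme works.

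Before labelling, purify or thoroughly desalt the protein, because free azido-Phe will consume the dye. Try 10 µM protein with 50 to 100 µM dye in HEPES and salt at around pH 7.4, for two hours at room temperature or overnight at 4 °C. Leave out EDTA, which strips zinc, DTT and TCEP, which reduce the azide, and sodium azide, which reacts with DBCO. Label wild-type protein in parallel, since DBCO reacts slowly with cysteines. If it picks up dye, cut the dye concentration or time rather than blocking thiols that may hold the zinc.

If labelling stays poor despite good incorporation, the azide has probably been reduced in the lysate or the site is buried. Try a more exposed position first, and then borrow the pyrrolysyl pair for trans-cyclooctene lysine and a tetrazine dye. That chemistry is much faster, but too pricey to add to today's order.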